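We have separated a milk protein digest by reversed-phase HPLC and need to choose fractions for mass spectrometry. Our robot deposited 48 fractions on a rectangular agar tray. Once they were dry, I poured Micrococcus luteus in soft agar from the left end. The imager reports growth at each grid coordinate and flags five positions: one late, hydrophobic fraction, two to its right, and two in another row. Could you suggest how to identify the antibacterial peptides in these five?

First establish how many active fractions you really have. A peptide that stays on the agar surface may be carried along during pouring, so a single fraction could clear several coordinates. Your imager would count each as a separate hit.

1. View the uncropped tray image with the deposit map. Look for tails running with the pour and for patches between positions. Treat overlapped coordinates as unassigned.
2. Most importantly, reverse the order of application. Let a seeded overlay solidify, then add about 5 µl of each candidate and its serial dilutions. Test all 48 fractions if any clearing lacks an obvious source. Include matching solvent blanks, because residual HPLC acid can suppress growth.
3. Check the explanation by depositing a confirmed fraction alone on two trays and pouring from opposite ends, with a sample-free tray as a control. Reversed streaks support transport, while similar gaps in the control suggest overlay defects. The effect is only sparsely documented, for certain bacteriocins, and may not apply to your digest.
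4. Submit the fractions that inhibit independently, prioritizing them by dilution endpoint.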